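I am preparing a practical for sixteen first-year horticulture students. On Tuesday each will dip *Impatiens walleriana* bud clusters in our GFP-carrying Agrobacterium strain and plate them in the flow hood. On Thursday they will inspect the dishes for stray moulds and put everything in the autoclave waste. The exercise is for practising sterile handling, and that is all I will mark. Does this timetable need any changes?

Your timetable is fine. Timing becomes a problem when someone wants these clusters to express a transgene. They show no GFP after one or two days with Agrobacterium, whereas roughly 30% do after six or seven, so a transformation project should allow six days before selection. Your students are being marked on sterile handling and will discard the tissue, so expression has no bearing on their result. Extra days would only occupy the incubator. Keep the Tuesday inoculation, and inspect and autoclave the dishes on Thursday.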